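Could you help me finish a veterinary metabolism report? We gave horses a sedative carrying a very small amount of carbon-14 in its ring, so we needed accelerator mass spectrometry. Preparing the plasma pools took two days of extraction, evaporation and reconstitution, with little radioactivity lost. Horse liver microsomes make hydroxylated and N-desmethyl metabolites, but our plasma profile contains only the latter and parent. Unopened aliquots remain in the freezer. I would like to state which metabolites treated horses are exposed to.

Your profile was shaped first by the horse and then by two days of bench chemistry. Some hydroxylated metabolites, particularly N-hydroxymethyl ones, decay to the N-desmethyl compound during handling. The ring label stays put, so a whole peak can vanish at no cost to recovery. Reinjecting that extract would repeat any error.

The essential job is to examine the unopened aliquots before you write the list. Choose times matching your pools, do one cold protein precipitation, and take the supernatant directly to high-resolution LC-MS. Include the two-day extract in the run. Search at 15.995 Da above and 14.016 Da below parent, verify retention times and fragments, and compare each metabolite's signal relative to parent between preparations.

If the hydroxylated compound appears only after the short procedure, report that it circulates and that the N-desmethyl amount may be a combined total. Measuring its concentration would take a calibrated assay with stability controls.

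Experience with this artifact is limited. You can check your own compound by adding microsomal incubate to blank horse plasma and preparing it both ways.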